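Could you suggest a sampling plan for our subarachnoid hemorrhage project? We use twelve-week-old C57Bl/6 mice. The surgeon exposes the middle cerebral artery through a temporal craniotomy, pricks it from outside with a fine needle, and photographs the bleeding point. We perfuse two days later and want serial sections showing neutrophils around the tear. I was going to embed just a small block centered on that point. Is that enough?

Yes, a small block is enough. Wider sampling is needed when a filament is pushed blindly up the internal carotid artery. In C57Bl/6 mice, it usually appears to exit near a sharp bend just inside the skull, so collection has to begin at the carotid canal. Your surgeon punctures the artery from outside while looking at it. Nothing travels through that bend, and the photograph records the site.

1. After perfusion and fixation, match the artery's branches to the surgical photograph.
2. Mark the neighboring cortex with tissue ink so that you can orient the block.
3. Cut out the punctured segment with a millimeter or two of artery on each side. Keep the clot and underlying cortex attached, since pulling them away could damage the wound.
4. Embed the block for cross sections and cut serially through it.
5. Confirm the breach with a routine stain, checking for intact wall before and after it, and stain adjacent sections for neutrophils.

Use the same margins in every mouse so that your counts are comparable.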